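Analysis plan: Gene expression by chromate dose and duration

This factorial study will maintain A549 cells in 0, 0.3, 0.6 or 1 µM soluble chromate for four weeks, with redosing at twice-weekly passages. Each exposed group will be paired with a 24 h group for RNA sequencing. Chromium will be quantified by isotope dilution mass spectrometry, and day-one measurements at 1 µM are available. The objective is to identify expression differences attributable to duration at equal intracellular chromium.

The conventional starting point would be to project each plateau from day-one uptake, which gives twice the 24 h burden for cells doubling daily. We will not use that projection. Under repeated passage, A549 burdens can remain near one third of the 24 h value, notwithstanding renewed dosing and reduced growth. The acute groups could consequently carry about six times too much chromium, confounding duration with burden.

Targets will instead come from a two-week pilot of every chronic dose, measured weekly to confirm a plateau. Harvest density, medium volume and interval since dosing will be fixed. Burden will be defined as chromium amount / (cell number × mean cell volume), less the untreated value.

For assay planning, we will assume cell-to-medium ratios of approximately 60–100 after chronic exposure and 260 after 24 h. Standards for the 1 µM group will centre on the digest equivalent of 90 µM and span 20–400 µM, with lower standards added for the other groups.

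Each provisional acute dose will equal acute test dose × chronic burden / acute test burden. We anticipate approximately 0.1, 0.2 and 0.35 µM. A series of 0.05, 0.1, 0.2, 0.35, 0.5 and 1 µM will then be run at the chronic harvest density, and final doses will be interpolated. This calibration is required because acute proportionality below 1 µM is unverified and density matching may lessen the difference.

Sister cultures will establish whether each pair is matched at final harvest. Additional samples, taken one day after a feed and immediately before the next, will test for peaks that harvest values miss. Spent medium will be analysed for depletion.

The planning ratios are weakly established and their mechanism is unknown, so only measured burdens will enter the expression model. Any change of cell line, chromate form or feeding schedule will require another pilot.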